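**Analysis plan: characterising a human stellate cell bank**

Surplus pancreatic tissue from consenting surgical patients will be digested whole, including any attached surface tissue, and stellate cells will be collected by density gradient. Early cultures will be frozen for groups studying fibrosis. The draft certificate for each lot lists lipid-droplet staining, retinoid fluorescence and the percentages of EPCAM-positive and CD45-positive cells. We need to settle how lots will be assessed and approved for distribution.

Add a direct measurement of mesothelium to every lot before certifying it. In mice, these surface cells can form roughly a third of a gradient preparation that passes all the tests on our draft certificate. The mouse evidence is slight and does not establish a human figure, so we will determine that ourselves.

At the passage intended for freezing, run qPCR for MSLN and UPK1B alongside the fibroblast gene DPT. Profile the first lots by single-cell sequencing, and calculate the fraction of all cells that fall in MSLN/UPK1B-positive, DPT-negative clusters. Use those data and stained tissue sections to decide whether GPM6A is suitable for routine mesothelial counts in our material.

The remedy used in mice, adding SCA1-positive selection to the sort, is unavailable because SCA1 has no direct human ortholog. Any replacement marker must be shown to deplete MSLN and UPK1B while retaining DPT. Removing EPCAM, CD45 and CD31 cells should not be expected to achieve this. Until a gate is validated, label affected lots as mixed and state their measured composition.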